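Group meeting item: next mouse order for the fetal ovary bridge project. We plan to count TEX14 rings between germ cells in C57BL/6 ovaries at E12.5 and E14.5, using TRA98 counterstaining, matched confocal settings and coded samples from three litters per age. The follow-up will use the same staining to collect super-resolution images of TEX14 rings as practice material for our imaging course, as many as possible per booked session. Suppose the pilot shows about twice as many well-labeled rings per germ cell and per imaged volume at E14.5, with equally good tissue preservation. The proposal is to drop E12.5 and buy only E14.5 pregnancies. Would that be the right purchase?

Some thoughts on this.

The purchase only has to supply good rings for imaging practice, so what matters is whether the pilot's advantage becomes more usable images per session. Twice as many rings per germ cell would not settle that alone, but twice as many per imaged volume should mean less searching.

I would hesitate if the difference could come from staining or handling. However, you are counting well-labeled rings in coded samples, with matched settings and equally good preservation. Three litters per age is modest, though reasonable for a twofold difference and an easily reversed order. Germ cells are also entering meiosis around E14.5, so their bridges may differ from earlier ones. That would matter for a developmental claim, but hardly for teaching people to image a ring.

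Could the older tissue be harder to use at super-resolution? The ovary is larger, but you can work in sections or near its surface, and your staining already performs well there. Crowding seems unlikely to matter, since doubling the density of these small, discrete structures should leave plenty of isolated examples. Acquisition time may keep the gain below twofold, but that would not favor E12.5. The older ovaries are also easier to identify and dissect.

Yes, if the pilot comes out as described, I am confident that buying only E14.5 pregnancies is the right choice for the course.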